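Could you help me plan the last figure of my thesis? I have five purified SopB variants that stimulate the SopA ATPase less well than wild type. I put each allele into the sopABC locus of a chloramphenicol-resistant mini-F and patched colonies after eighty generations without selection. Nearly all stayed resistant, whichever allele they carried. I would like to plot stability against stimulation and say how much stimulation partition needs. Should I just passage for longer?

Change the layout first. Your genes are expressed beside sopC, which can conceal substantial defects, and a constitutive promoter will not cure that. With the proteins supplied from another plasmid, effects of a few fold or less can grow to hundreds of fold. The reason is unsettled, since both local loading and protein dosage could contribute.

1. Build a test mini-F that keeps sopC but lacks sopA, sopB and any killing system.
2. Clone the whole operon, once per allele, into a compatible low-copy vector. Start with a pSC101 replicon and a lac promoter, in a host lacking Lac repressor, grown in minimal glycerol medium.
3. Run wild type and empty vector first, adjusting expression until wild type fully stabilizes the test plasmid. Simply matching native protein levels can narrow your window.
4. Select only for the supply vector and score chloramphenicol resistance over time. Loss per generation is L = 1 − (Fₙ/F₀)^(1/n), where F is the resistant fraction and n counts generations. Sample unstable alleles early, because 5% loss halves F in about fourteen generations.
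5. Report L(mutant)/L(wild type), with the empty-vector rate as the ceiling. Plot loss against wild-type stimulation divided by mutant stimulation.
6. Confirm similar protein levels and copy numbers, and intact DNA binding, SopA binding and self-association. For an independent check, label the plasmids fluorescently. Fewer, brighter foci at unchanged copy number indicate clustering.
7. Show your native-locus measurements alongside the new ones.

Your existing data show what the natural system tolerates. The new data will rank the alleles under sensitized conditions, but they bypass autoregulation and will not estimate natural loss. The amplification is known from only a few alleles, so let your own comparison confirm it. Finally, do not claim a minimum required stimulation from either layout, because deficits in cells may differ from those in vitro.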